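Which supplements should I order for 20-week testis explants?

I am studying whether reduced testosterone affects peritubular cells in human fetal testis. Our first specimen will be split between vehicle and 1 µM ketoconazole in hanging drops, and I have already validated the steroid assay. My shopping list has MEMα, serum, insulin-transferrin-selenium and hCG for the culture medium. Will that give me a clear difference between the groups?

Best answer: People commonly put hCG in every drop to support Leydig cells, but that stimulation can hide ketoconazole's suppression. Keep it out of your base medium, and give 1 IU/mL only to a separate responsiveness arm. Even 20-week tissue should make enough testosterone without it. Collect all medium every 48 hours, pool it per fragment over 14 days, and compare with vehicle from the same fetus, expecting a fall of roughly a third. The evidence on masking is slim and labs disagree, so confirm suppression yourself before scoring peritubular cells.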